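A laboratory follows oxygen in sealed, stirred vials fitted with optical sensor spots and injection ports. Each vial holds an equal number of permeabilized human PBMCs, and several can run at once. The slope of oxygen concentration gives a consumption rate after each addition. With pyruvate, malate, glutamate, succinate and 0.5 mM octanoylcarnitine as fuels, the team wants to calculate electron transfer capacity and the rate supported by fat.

Ordinarily one would uncouple, supply every fuel and equate the last slope with capacity. That assumes no fuel lowers flux, yet octanoylcarnitine can do so in uncoupled PBMCs, whichever sensor records it.

Let R be antimycin-resistant consumption and E be capacity on pyruvate, malate, glutamate and succinate. With optimal uncoupler, the measured rate is J1 = E + R. If octanoylcarnitine removes a fraction f of mitochondrial flux, the next rate is J2 = (1 − f)E + R. Rearranging gives f = 1 − (J2 − R)/(J1 − R).

The last slope thus understates capacity by fE, even after background correction. The scant evidence supplies no standard f, so estimate it from slopes adjoining the injection, with a vehicle vial to reveal drift. Obtain capacity directly as J1 − R, without octanoylcarnitine.

Since J2 − J1 = −fE, that step cannot measure fat oxidation capacity either. Use a parallel, coupled vial. Record M with ADP and 0.1 mM malate, then F after octanoylcarnitine followed by cytochrome c. Fat oxidation is F − M, in which R cancels.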